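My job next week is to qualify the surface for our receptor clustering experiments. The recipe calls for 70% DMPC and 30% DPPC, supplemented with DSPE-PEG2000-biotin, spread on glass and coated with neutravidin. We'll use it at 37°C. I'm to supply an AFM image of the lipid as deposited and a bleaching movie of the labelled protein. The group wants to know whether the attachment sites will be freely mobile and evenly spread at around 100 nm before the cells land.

The cells will meet a coated bilayer, so that is what I have to characterize. This composition looks smooth when bare, yet shows features below 300 nm once neutravidin is on it. The imaging behind that is limited and comes from a wafer, so I must check glass myself. That size range is the one we care about, and fluorescence could easily miss it.

The movie won't close the gap. Neutravidin recovers completely on this mixture while diffusing some 15% more slowly than on a fully fluid bilayer. I need the rate and something to compare it with.

First, I'll make our blend, its neighbours and pure DMPC, all on the same glass with 2 mol% anchor. I'll use fluorescence to confirm similar protein loading.

Second, I'll bleach replicates at 37°C and plot both diffusion coefficient and mobile fraction against DMPC content. I expect a plateau from 80% to 100%, with ours falling short on diffusion alone.

Third, I'll take 3 µm × 3 µm AFM scans at 37°C, incubate with 1 µg of neutravidin in 300 µL PBS for 1 hour in the fluid cell, and scan again.

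If features appear, I won't know what they are. Binding might raise the melting temperature and create gel, or the protein might be clustering. I can try warming the sample and imaging coated DMPC. Features that vanish with heat and return on cooling would favour gel, while similar ones on DMPC would favour clusters.

If either mobility measure is below the reference by more than my replicates scatter, I'll move us well inside the plateau. That gives freely mobile ligands, but whether the features form there is an open question, so the replacement gets scanned too. I'll approve a surface for the clustering work only when its mobility matches and its coated image is uniform.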